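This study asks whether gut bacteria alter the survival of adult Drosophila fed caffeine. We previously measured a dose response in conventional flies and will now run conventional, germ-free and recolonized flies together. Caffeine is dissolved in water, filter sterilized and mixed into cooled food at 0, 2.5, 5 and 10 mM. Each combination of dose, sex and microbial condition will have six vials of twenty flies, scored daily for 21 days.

Moving a feeding assay into germ-free flies calls for a redesign when it carries over an unvalidated level of DMSO. At 2.5%, that solvent can kill germ-free adults even though conventional flies tolerate it. One would then start near 0.25% and test the vehicle in every microbial condition. Our caffeine is delivered in water, so that source of mortality is absent. We will retain the established recipe and doses, with no solvent pilot. The zero-dose food serves as both the vehicle control and the solvent-free control.

1. We will add the same total volume of water to every batch, so that food consistency and nutrient content match across doses.

2. We will assign vials randomly to doses within each sex and microbial condition, and score deaths using coded labels. Escaped flies will be censored when lost, and survivors on day 21.

3. We will verify microbial status at the beginning and end. Contaminated germ-free vials will be excluded and reported.

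4. We will plot Kaplan-Meier curves for every group, inspecting the zero-dose groups first to describe baseline survival.

5. For each sex, we will fit a Cox model containing dose, microbial condition and their interaction, with standard errors clustered by vial. If hazards are clearly not proportional, we will compare restricted mean survival through day 21.

6. We will report each dose's effect against the zero-dose group of the same microbial condition, with 95% confidence intervals. The interaction is the primary test.

A steeper dose response in germ-free flies, reversed by recolonization, will be read as evidence that bacteria reduce caffeine's harm. Establishing whether they do so by breaking it down would require separate measurements of intake and metabolism.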